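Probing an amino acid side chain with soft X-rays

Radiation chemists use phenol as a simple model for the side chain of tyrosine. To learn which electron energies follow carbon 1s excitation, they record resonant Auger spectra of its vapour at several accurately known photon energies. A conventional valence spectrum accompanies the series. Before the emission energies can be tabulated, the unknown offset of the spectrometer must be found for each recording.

Resonant excitation leaves an ion's vibrational levels where they are but changes how strongly each is populated. Consequently, a dominant origin can become unrecognisable, and mistaking a higher level for it makes kinetic energies too large. Anchor the scale to the band whose envelope alters least, even when a sharper, better documented one exists.

To find it, calibrate the conventional spectrum on its origin, then superpose each isolated one-hole band from every resonant recording at equal resolution, allowing scaling and shifting. In the most faithful band that stays measurable, select a prominent peak. With BE_ref as that same feature's conventional binding energy and KE_ref as its observed resonant position, add (hν − BE_ref) − KE_ref to the recording's kinetic energies.

Experience here is qualitative and confined to one molecule, so judge each compound and edge afresh. Distrust a correction that mirrors the absorption profile at constant spectrometer settings. An origin that stays obvious is still valid, whereas a spectrum lacking any stable band needs a calibrant gas or off-resonance data at the same settings.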